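A hasty reader, seeing isradipine abolish calcium waves in the mouse kidney's urine-collecting funnel, would conclude that the waves depend entirely on its target, L-type calcium channels. Yet the related blocker nicardipine spares them. Isradipine also inhibits T-type channels, so it possibly overstates the L-type contribution.

Bafilomycin can mislead in the other direction. Used to stop lysosomal digestion, it also disables the same acid pump in the Golgi. Long treatment probably strands some proteins there, so their normal delivery to lysosomes is underestimated.

In both cases, an effect assigned to one process may contain a drug's action on another.

**Exercise**

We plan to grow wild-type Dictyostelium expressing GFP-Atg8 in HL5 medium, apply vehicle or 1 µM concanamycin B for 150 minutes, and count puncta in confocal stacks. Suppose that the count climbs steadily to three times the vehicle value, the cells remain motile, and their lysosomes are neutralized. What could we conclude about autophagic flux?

**Solution**

Lysosomal digestion is the intended target, like the L-type channel. The neighbouring process is anything else that gathers reporter into spots, such as aggregation. By two hours this treatment can alter counts without autophagy, probably through side effects. Added spots would exaggerate flux, and neither motility, neutralization nor a steady climb excludes them. We could conclude only that the drug increases puncta.

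Unlike the channel case, we have no named second target to block, so we remove the first. Put the same reporter in an atg1 knockout. Treat both strains with drug or vehicle for 30, 60, 90 and 120 minutes, and subtract vehicle means within each strain. The shortest usable exposure impairs lysosomes and gives reproducible wild-type accumulation. The longest ends where the knockout begins responding, even if the block is still partial. Repeat the measurement between those limits, confirming a negligible knockout response at that exact time.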